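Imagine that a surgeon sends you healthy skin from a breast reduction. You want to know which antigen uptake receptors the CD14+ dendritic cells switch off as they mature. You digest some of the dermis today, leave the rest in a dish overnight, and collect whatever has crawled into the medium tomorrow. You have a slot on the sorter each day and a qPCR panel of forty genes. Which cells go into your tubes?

Most people would remove the autofluorescent macrophages and take everything that is CD14+. But in the digest, that gate still holds two populations. The CD1c+ dendritic cells can crawl out, while the CD1c− macrophages have little CCR7 and stay put. You would be comparing a mixture with one of its ingredients. Macrophage receptors would seem to switch off simply because their owners never reached your tube. And if macrophages supply a fraction f of the digest's RNA, a steady dendritic-specific gene seems to rise 1/(1−f)-fold. At one half, it doubles.

So sort CD14+CD1c+ cells on both days. That is the decision that matters most.

Begin with a type IV collagenase that you have tested on your markers. Gate live singlets that are CD45+HLA-DR+CD3−CD19−, then remove autofluorescent cells and XCR1+ cDC1. Now plot CD14 against CD1c. Cells with CD1c alone are cDC2, but the double positives are yours, so never discard them as contaminants. Give each preparation its own fluorescence-minus-one controls and include dim positives, since CD1c slips a little in culture. Pilot the yield, because these cells are scarce, and save the digest's CD14+CD1c− cells as a reference. If your falling genes match that reference, suspect contamination.

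Your fresh targets should be CLEC5A-high, lack surface DC-SIGN and carry less Siglec-1 than macrophages. Don't gate on lectins, though, as several are lower on emigrants. Confirm maturation with CD80 and CD86, again without gating on them. Surface CD83 may stay negative.

The evidence here is thin, labs disagree, and inflamed skin may differ, so test it yourselves. Digest the leftover dermis to see whether the CD1c− cells stayed, and culture each sorted subset for 24 hours to see whether the negatives gain CD1c. Finally, remember that digestion can itself induce maturation transcripts, and that no gate separates maturation from the other effects of culture.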